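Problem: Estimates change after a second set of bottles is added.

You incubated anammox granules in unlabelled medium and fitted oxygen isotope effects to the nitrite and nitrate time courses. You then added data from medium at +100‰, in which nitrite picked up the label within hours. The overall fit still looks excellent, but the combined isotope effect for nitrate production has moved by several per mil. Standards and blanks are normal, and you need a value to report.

Likely cause: The model may describe rapid nitrite–water oxygen exchange imperfectly. Heavier water amplifies the mismatch, which leaks into the isotope effects, even the well-constrained combined term.

Remedy: Set the overall fit aside, since it hides disagreement between waters. Repeat with unlabelled, +25, +55 and +100‰ media in triplicate, sharing each granule batch among them. Fit bottles individually and graph all estimates against water δ¹⁸O. Merge them only if nothing trends. Otherwise, report the range and favour near-natural water for natural-abundance applications, remembering that those values are not proven unbiased.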